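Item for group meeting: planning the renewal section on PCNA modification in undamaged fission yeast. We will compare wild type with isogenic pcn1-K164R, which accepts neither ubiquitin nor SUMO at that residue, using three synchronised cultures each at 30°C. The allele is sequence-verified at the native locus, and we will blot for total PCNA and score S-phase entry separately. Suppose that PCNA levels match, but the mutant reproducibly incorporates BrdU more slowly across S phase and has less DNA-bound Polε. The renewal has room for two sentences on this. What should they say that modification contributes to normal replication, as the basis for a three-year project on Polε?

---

The tempting reading is that K164 modification recruits or retains Polε and so speeds replication. Sequence verification and matched total PCNA rule out a wrong allele or a shortage of protein, while scoring entry separately should expose a late start. Poorer BrdU uptake is unlikely in isogenic strains and would not explain reduced Polε binding. The phenotype can therefore be taken as real.

What the mutant clamp does to its partners is less clear. Arginine prevents modification, but it also changes the surface of every PCNA subunit, including those that would never have been modified. A clamp that loads, persists or binds partners slightly less well could slow synthesis and reduce bound Polε while looking normal on a total protein blot. Three cultures would reproduce that defect faithfully.

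Fission yeast does ubiquitylate PCNA in undamaged S phase, so a true contribution is plausible. However, Polε is held at the fork mainly by the CMG helicase and binds PCNA weakly, whereas Polδ depends heavily on the clamp. As S phase proceeds, lost ubiquitylation would more naturally leave accumulating lagging strand gaps. Less bound Polε could then be secondary, reflect fewer active forks, or arise from the substitution itself.

The deciding comparison is wild type, K164R, rhp18Δ and the double mutant, since deleting the ligase removes K164 ubiquitylation while keeping the lysine. If Polε is normal in rhp18Δ but low in both K164R strains, lost ubiquitin is not the cause, leaving the substitution or SUMO. Matching defects in all three mutants would support ubiquitylation.

An effect of the substitution is a serious enough risk, though unproven, that three years on Polε should await that comparison. The renewal should say: "The pcn1-K164R substitution slows DNA synthesis and reduces DNA-bound Polε in undamaged cells, which may reflect either lost modification or intrinsically altered PCNA function. We will distinguish these using rhp18Δ epistasis, pursuing regulation of Polε only if its defect tracks loss of modification."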